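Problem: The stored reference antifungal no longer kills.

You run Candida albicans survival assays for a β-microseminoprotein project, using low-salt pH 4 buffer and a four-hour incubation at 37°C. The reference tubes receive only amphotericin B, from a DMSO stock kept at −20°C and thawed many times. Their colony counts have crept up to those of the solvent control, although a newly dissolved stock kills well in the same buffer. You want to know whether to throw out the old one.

Compare the old stock with its solvent control in the usual way, and replace it if the failure repeats.

That comparison can mislead when the stored material is β-microseminoprotein or one of its peptides. Calcium binds them and blocks killing, and traces probably explain why frozen lots can look dead even at pH 4. Those lots need testing with equimolar EDTA against an EDTA-only control before disposal. Your failing tubes, however, contain amphotericin B and none of the peptide. This drug is a polyene that deteriorates with light and oxidation, so the reason for an EDTA rescue does not apply.

1. Check the label and dilution arithmetic. Thaw the old stock completely and mix it, since undissolved drug lowers the delivered dose.

2. Dilute the old and new stocks to the same nominal concentration just before use, keeping both away from light.

3. Prepare replicate tubes of old drug, new drug and solvent alone. Match their volume, pH and DMSO content so that only the stock differs.

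4. Add about 10,000 cells from one suspension to each tube, and incubate for four hours at 37°C.

5. Plate equal volumes at a dilution that gives countable control plates, and count once colonies have grown.

6. For each stock, calculate percent killing as 100 × (1 − drug colonies / solvent colonies).

7. If the solvent control grows normally, the new stock kills and the old stock fails again, discard the old stock. If both fail, examine the inoculum, dose and buffer before judging either.

8. Freeze the replacement in dated, single-use aliquots protected from light.

These counts will not identify what happened to the drug chemically, but they are enough to decide whether it remains fit to serve as a reference.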